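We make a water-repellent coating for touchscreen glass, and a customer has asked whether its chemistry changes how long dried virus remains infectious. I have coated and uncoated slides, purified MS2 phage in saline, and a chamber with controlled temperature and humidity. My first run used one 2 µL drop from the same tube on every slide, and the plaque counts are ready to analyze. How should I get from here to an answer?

Your counts come from deposits whose size was set by the surface. Each drop beaded on the coating and spread on bare glass, leaving more infectious units per square millimeter on the coating. Crowded deposits remain detectable longer, so this run cannot isolate chemistry, even if you record the footprints afterward.

Repeat it at equal density. Measure both footprints from scaled photographs, and pick a target that starts several logs above detection. Ideally, make the same dose and volume cover the same marked area. If liquid retracts on the coating, instead prepare each suspension at target density × footprint / drop volume. A footprint one quarter as large needs one quarter the concentration. Report the unequal doses and drying times, because drying speed may also contribute.

Run both surfaces at one tenth of that density too. Fit log titer against log time, omitting zero and allowing curvature, and estimate times to a common detection limit with confidence intervals. A gap that remains at equal density suggests the coating does something beyond changing spreading.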